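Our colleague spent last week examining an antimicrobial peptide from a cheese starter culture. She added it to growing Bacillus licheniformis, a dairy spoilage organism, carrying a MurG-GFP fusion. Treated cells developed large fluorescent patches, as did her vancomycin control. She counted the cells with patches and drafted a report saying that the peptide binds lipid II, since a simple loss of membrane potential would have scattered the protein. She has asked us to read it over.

The patches do not support that conclusion. In Bacillus subtilis, depolarization by valinomycin gathers fluid membrane domains, so MurG forms large foci there as well. She should rescore the images for what surrounds the patches. Small foci persist with valinomycin and vanish with vancomycin, while nisin also sends MurG into the cytosol. These qualitative patterns need verifying in her species, so she should run all three drugs, supplying 300 mM KCl with valinomycin and its medium control. Any mechanistic claim should rest on separate tests of membrane potential and MreB movement.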